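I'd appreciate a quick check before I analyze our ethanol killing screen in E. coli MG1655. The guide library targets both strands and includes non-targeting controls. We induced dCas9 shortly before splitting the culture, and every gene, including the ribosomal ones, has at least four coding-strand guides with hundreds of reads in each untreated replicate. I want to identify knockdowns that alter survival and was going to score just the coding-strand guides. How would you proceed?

I would score them as you propose. Template-strand guides become necessary as mild alleles when constitutive dCas9 eliminates the strong guides against dosage-sensitive genes before treatment. Your late induction left strong guides well represented everywhere, so there are no missing genes to recover.

Average log2(ethanol/untreated) frequency ratios over each gene's coding-strand guides. Subtract the non-targeting mean and divide by the non-targeting standard deviation to obtain Z. Add Mann-Whitney tests against those controls, correct for multiple testing, and confirm the best hits by absolute colony counts.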